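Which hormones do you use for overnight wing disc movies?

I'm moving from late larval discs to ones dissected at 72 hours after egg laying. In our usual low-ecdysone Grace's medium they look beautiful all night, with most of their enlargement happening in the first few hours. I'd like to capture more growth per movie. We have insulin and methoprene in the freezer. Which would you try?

I'd try adenosine deaminase first, at roughly 8.3 ng/ml. That is 41.5 µl of a fresh 10 µg/ml dilution per 50 ml of medium. It clears adenosine, which can suppress proliferation and which neither hormone breaks down. The evidence in young discs is only qualitative, so split siblings between enzyme and vehicle at dissection, then score volume gain and divisions late in the night. Keep some unimaged to check for light damage. If treated discs grow longer, your medium was limiting them. Otherwise, investigate oxygen, compression and insulin. Skip methoprene, which reportedly doesn't help here.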